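An ingredient can seem useless when the system has another supply. Take E. coli engineered to turn acetate into butanediol. They grow poorly, so you add yeast extract. But they can make butanediol from the extract too, and flasks without acetate now yield nearly as much as flasks with it. The control lacks what you withheld, yet has something that does the same job.

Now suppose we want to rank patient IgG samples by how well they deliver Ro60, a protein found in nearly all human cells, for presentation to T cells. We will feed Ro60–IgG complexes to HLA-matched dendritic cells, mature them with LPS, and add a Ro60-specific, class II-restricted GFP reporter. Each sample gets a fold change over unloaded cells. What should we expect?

Again, the control may have its own source of what we add. Any such source lifts the baseline and shrinks the apparent effect of the addition. Our complexes correspond to the acetate, and the dendritic cells' own Ro60 to the yeast extract. If they already display this epitope, the scores will crowd toward one, and we could dismiss good antibodies along with a good reporter. Nobody knows how many receptors behave this way, so we have to test ours.

A truly autoreactive receptor can fire on unloaded dendritic cells, probably because they present their own copy of the protein. Put HLA-blocking antibody or its isotype, each at 10 µg/mL, on unloaded as well as loaded cells. A high unloaded signal that falls with blockade suggests endogenous presentation, though it doesn't identify the peptide. The microbiologist can change the medium, but our suspected source is inside the cell. So compare monocytes or blood mononuclear cells from the same donor, and rank the IgG samples on whichever shows a clear, blockable rise after loading.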